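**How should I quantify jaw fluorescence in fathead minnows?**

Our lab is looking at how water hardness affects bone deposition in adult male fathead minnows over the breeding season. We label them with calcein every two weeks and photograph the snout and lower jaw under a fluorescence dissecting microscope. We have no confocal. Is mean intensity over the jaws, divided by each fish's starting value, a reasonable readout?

Check the skin first. Breeding male fatheads grow keratinized nuptial tubercles on the snout and often the chin. In zebrafish, the dead caps of such tubercles absorb calcein. That fluorescence vanishes within a day of shedding and comes back in 7–14 days. If your minnows' tubercles stain too, your curve could follow breeding condition, and dividing by the starting value would not fix it.

Add reflected-light pictures from below and from the side whenever you image. Overlay all dates for a given male and make one exclusion map containing every tubercle site, including those that are currently dark or bare. Extend its edges until the surrounding glow has faded. Measure a fixed piece of bone outside it, subtract background also sampled outside it, and divide by a fluorescent reference. The increase from before to after labeling estimates uptake. If no clear jaw remains, choose a bone under tubercle-free skin.

I am extrapolating from zebrafish, so don't assume the timing carries over. Cryosection a few labeled jaws to see where your dye actually sits.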